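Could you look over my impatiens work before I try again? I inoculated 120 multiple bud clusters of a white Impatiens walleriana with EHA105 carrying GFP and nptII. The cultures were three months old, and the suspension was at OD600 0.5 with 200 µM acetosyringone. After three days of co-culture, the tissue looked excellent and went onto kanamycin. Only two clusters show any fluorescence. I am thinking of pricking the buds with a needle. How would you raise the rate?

Put the needle aside and double the co-culture to six days. Three is usually too short for these clusters, whereas six or seven should bring something like three in ten into expression. Your healthy tissue suggests there is room to wait.

Keep your inoculum, immerse for 30 minutes, and pipette it all off. Arrange ten clusters per 100 mm dish on filter paper moistened with just 40 µL or so of inoculation medium, without agar underneath. This dryness can contain bacterial growth for up to ten days, while a wet plate risks losing the buds. Incubate at 24°C in the dark, checking that they neither dry out nor become overgrown. On day six, move them to multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin.

The timing has not been widely tested, so bracket it for your cultivar with three, five, seven and nine days alongside six. Use four plates each, repeat the series, and read GFP on a common day after inoculation. Settle on the shortest period that performs about as well as the best and gives healthy shoots.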